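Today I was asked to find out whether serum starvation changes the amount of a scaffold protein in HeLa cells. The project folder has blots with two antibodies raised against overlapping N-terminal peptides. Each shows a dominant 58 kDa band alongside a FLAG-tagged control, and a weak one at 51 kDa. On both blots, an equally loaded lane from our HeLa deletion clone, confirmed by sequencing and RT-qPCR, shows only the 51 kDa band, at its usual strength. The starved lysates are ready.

Do I have any reason to doubt the dominant band? I would if its identity depended only on the two antibodies and the FLAG control. Reagents made against nearly the same peptide can pick up the same bystander, and FLAG can hold a protein back more than its size suggests. In that event the weak 51 kDa signal would be a serious contender.

However, the deletion clone has already tested both bands. The 58 kDa signal goes when the gene goes, while the 51 kDa signal stays put. The deletion was checked at the DNA and RNA levels, loading was matched, and the cells and antibodies are the ones I will be using. The dominant band is my scaffold, and the other is probably nonspecific. Cloning an untagged version or ordering another antibody would not change that decision.

I will run fed and starved lysates from independent cultures, keep the exposure below saturation, and compare the 58 kDa signal after normalizing to total protein.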